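To find out whether a membrane protein binds in the greasy groove of its carrier, TRC40, cell biologists put negative charges into the groove and see what drops off. Ordinary cargo does. But certain Golgi proteins stay, possibly attracted by those very charges, and can be misclassified as binding elsewhere.

Now consider mouse cells in which a protein called large T holds down p53, the regulator of damage responses. People call them p53-dead. Give them days of severe DNA damage, though, and p53's target genes come on, probably because enough escapes restraint. The mechanisms differ, but in each case something disabled for one purpose still works when challenged differently.

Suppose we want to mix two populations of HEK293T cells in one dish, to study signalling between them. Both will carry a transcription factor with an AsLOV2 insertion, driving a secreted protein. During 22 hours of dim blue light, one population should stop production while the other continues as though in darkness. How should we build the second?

We're asking a modified protein to ignore a stimulus that lasts all night, and a partial disability may not withstand that. Our mutation is the altered groove, and our lamp is the unrelenting damage signal. If the steady population also turns down, we could mistake its direct response to light for a message from its neighbours.

You would probably reach for C450V, which cannot form the flavin adduct. Yet it can still switch about twentyfold overnight, where wild type gives about 150-fold, perhaps through flavin photoreduction. Neither analogy tells us what to use instead. That is a particular fact about AsLOV2: Q513L can remove the response, so start there.

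Not every lab finds the same, so before mixing anything, grow mutant, parent and insert-free factor separately, with and without the full illumination. Measure the secreted protein and subtract background. You want a dark/light ratio near one, together with output like the unlit parent's, because a dead factor ignores light too.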